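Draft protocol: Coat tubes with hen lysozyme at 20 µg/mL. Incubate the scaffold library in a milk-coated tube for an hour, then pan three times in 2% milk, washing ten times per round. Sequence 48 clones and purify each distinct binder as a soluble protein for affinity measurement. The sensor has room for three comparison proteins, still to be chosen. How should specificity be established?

Comments: Uneven display on phage won't distort the affinities, because you will measure purified binders. Look instead at the family tie between target and blocker. Clones recognising both can escape depletion, possibly because a mixture conceals the related protein.

Milk's α-lactalbumin folds like lysozyme, and even after milk depletion a clone may bind the two equally well. A panel of unrelated proteins would wrongly pass it as selective, so the homologue gets the first slot.

1. After each round, compare lysozyme and milk-only wells by phage ELISA. High background makes the homologue test more pressing.
2. Load bovine α-lactalbumin, recording its calcium state, then bovine serum albumin and cytochrome c, the charge match.
3. Titrate binders against lysozyme and α-lactalbumin identically, in twofold steps from about 0.08 to 10 µM. Test the other two at 10 µM.
4. Repeat with the unselected scaffold.
5. Report Kd(α-lactalbumin)/Kd(lysozyme) for each clone, treating ratios near one as unselective.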